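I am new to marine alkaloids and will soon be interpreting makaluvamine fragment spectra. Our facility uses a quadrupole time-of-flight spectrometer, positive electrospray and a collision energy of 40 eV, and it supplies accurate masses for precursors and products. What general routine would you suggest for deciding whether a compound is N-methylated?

Work out the precursor formula, then match the whole spectrum to a reference. Simply spotting methyl loss fails, because in that setup makaluvamine I loses •CH₃ and CH₄ despite being methyl-free. Ask the facility to calibrate and run it (m/z 188.0818) beside N-methylated makaluvamine A (202.0975). This shows you how both behave locally and supplies two reference spectra. If I shows either loss, disregard both as evidence of methylation. Whenever an unknown offers you methyl loss and nothing more, record its N-methylation as undetermined.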